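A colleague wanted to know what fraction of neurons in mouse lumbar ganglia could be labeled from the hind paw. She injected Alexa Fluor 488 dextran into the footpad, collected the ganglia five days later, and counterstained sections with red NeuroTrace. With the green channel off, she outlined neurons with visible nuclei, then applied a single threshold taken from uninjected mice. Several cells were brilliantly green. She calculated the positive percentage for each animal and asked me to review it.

Nissl stains label ribosomal RNA, so they give a fair count only while labeled neurons retain that staining. After high-dose intrathecal AAV9-GFP, some bright neurons lack it, and others are replaced by satellite cell nodules. That situation calls for searching the green channel for missed neurons and scoring damage. Her green signal, however, comes from a dextran dye, with no vector and no reporter protein being made. Its brightness reflects uptake and transport. Her selection and threshold are appropriate, and she can report the percentages as calculated.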